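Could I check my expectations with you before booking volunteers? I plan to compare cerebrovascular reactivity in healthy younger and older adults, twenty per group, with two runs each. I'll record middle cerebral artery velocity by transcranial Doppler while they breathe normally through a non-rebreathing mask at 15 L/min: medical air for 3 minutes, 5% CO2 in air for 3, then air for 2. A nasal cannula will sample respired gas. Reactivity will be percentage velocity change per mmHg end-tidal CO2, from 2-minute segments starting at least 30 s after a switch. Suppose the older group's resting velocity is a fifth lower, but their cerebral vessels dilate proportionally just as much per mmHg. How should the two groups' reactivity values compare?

Expressing the response as a percentage removes the resting velocity. For illustration, an 8 mmHg rise in end-tidal CO2 might take a younger adult from 60 to 75 cm/s and an older adult from 48 to 60 cm/s. Both increases are 25%, or about 3.1% per mmHg.

CO2 also stimulates breathing and the circulation, which could add systemic effects to the response. Altered ventilation changes the CO2 stimulus achieved, but dividing by the measured end-tidal change largely accounts for that. Heart rate matters mainly through blood pressure, which typically rises only a few mmHg with this challenge and is partly buffered by autoregulation. Creating a 20% difference in reactivity would require about five extra percentage points of velocity rise in one group. That means roughly 5 mmHg more pressure rise than in the other group even without autoregulation, which is unlikely in healthy volunteers.

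Widening of the middle cerebral artery itself would make velocity understate the flow response. However, this effect is modest with 5% CO2, and proportionally equal dilation would affect both groups alike.

The two groups should therefore have about the same reactivity. The older group's absolute response in cm/s per mmHg will be a fifth smaller, but its percentage change per mmHg will match.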